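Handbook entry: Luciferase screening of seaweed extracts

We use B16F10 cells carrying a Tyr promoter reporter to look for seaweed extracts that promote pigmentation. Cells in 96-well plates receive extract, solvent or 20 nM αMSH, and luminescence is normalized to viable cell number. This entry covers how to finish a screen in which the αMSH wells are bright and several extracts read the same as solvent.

1. Keep the negatives. These wells lack keratinocyte signals, so extracts that amplify those signals can look inactive. The control supplies its own.
2. Titrate αMSH around 0.2 nM, choosing the highest dose that leaves luminescence and melanin at baseline. Full stimulation could mask amplification.
3. Run solvent, that dose, extract, and both together, because potentiation appears as an interaction in two-way ANOVA on log signal.
4. Confirm hits by measuring melanin with that dose present. Evidence for this approach is thin, so only retesting shows which negatives it rescues.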